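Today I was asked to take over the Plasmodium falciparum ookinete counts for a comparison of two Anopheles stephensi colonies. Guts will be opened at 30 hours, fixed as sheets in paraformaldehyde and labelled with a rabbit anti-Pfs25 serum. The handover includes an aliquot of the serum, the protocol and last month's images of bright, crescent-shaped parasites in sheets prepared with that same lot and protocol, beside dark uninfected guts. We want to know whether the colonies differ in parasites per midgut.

Could fixation hide the parasites? That happens when an antibody no longer recognises aldehyde-treated antigen, as seems true of clone 32F71, and uninfected controls would not alert me. But last month's images show this serum detecting ookinetes under precisely my conditions, so that concern is already answered. I will use the fixed sheets as written. Both colonies will get the same blood preparation, and I will stain their guts together with uninfected controls, code the slides and count through each whole sheet, repeating the comparison across independent feeds.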